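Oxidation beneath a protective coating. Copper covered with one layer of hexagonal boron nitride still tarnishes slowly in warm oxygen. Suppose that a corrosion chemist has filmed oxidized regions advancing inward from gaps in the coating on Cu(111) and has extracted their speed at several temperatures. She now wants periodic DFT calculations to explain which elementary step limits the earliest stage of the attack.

Boron nitride adheres only weakly to this surface, so its alignment over the reacting atoms is unknown. Alignment can alter one barrier by some 0.7 eV while scarcely touching another. A single calculation conceals that uncertainty, and a rigid coating probably adds false repulsion because it cannot lift.

The remedy is to compute two pathways from the same optimized geometry. In the first, every coating atom moves freely. In the second, each keeps its original x and y but adjusts its height. Oxygen and the upper copper layers relax throughout. Obtain nudged elastic band barriers separately for each treatment at the relevant coverages, including oxygen's passage under the coating, and repeat on bare copper. Neither treatment reliably gives the higher barriers.

Convert each set of free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), apply area and pressure factors, and solve its own kinetic model. Multiplying a step's forward and reverse constants by a common factor reveals whether it controls the advance. Accept a limiting step when both models identify it. Otherwise, report both possibilities, since the measured speeds may not distinguish them.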